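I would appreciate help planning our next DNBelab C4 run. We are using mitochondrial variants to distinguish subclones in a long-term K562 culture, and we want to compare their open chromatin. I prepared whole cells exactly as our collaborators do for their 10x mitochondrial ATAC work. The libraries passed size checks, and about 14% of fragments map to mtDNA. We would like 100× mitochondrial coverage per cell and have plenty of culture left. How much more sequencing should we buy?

Remake the libraries with cold methanol before buying more reads. The 10x preparation uses formaldehyde, which transfers poorly to C4, possibly because protein–DNA crosslinks block the polymerase after encapsulation. Methanol does not crosslink. It should raise your mitochondrial share severalfold and improve transcription start site (TSS) enrichment, so try it before titrating formaldehyde.

Every spin below lasts 5 minutes at 4°C.

1. Suspend washed cells in 1 mL of precooled absolute methanol and leave them on ice for 10 minutes.
2. Pellet at 300 × g, gently resuspend in 1 mL of cold PBS and pellet again.
3. Resuspend in 100 µL of 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40, with no Tween-20 or digitonin. Allow 10 minutes on ice.
4. Add 1 mL of the same buffer made at pH 7.4 without NP-40. Spin at 400 × g and wash twice more.
5. Take the cells up in PBS with 1% BSA, count using DAPI and begin tagmentation.
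6. Pilot a human–mouse mixture, aiming for under 1% mitochondrial contamination and around 2% mixed-species droplets.
7. Sequence ordinary nuclei to similar depth. Look for aggregate peak correlation near 0.9, with a quarter to a third of insertions in peaks.
8. Align with nuclear copies of mtDNA masked, then use your pilot values in this formula: mapped read pairs per cell = target depth × mitochondrial genome length / (mtDNA fraction × usable bases per pair × nonduplicate fraction). Your numerator is 100 × 16,569.
9. Confirm that this budget leaves several thousand unique nuclear fragments per cell.

The evidence for switching is narrow, so compare the new mitochondrial fraction and TSS enrichment with your existing library. Even deep coverage will not make very rare variants trustworthy. Validate those with an assay more sensitive than Sanger sequencing.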